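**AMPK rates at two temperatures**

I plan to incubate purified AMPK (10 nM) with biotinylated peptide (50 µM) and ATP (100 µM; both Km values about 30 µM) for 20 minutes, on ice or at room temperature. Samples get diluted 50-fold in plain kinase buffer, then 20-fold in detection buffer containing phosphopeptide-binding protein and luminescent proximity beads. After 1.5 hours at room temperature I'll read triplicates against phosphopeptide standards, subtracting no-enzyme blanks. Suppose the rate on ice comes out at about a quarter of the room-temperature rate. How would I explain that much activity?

The reaction is stopped only by dilution, and the ice samples then spend 90 minutes at room temperature. Continued phosphorylation would add product to both sets and make the cold enzyme look more active, and no-enzyme blanks would not correct for it. It is worth estimating how much could form.

The total dilution is 1,000-fold, leaving 10 pM kinase, 50 nM peptide and 100 nM ATP. Enzyme dilution alone does not help, because the original product is diluted equally. What matters is that both substrates are now far below their Km values. Treating them as independent, the enzyme initially runs at (50/80) × (100/130), or about 48% of its maximum rate. During detection it runs at roughly (0.05/30) × (0.1/30), or 0.0006% of maximum. Even with an incubation 4.5 times longer, this adds only about 0.005% to the room-temperature product. The estimate is rough, but a hundredfold error would still be immaterial beside your 25%. At the intermediate 50-fold dilution, each enzyme works at roughly 0.4% of its original room-temperature rate, so a few minutes there also adds very little.

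The activity on ice is therefore real, and ordinary temperature dependence explains it. Many enzymes slow about twofold for each 10 °C of cooling. Going from about 22 °C to near 0 °C gives slightly more than two halvings, leaving a fifth to a quarter of the rate. Your fourfold difference corresponds to a Q10 of about 1.9 and an apparent activation energy of roughly 42 kJ/mol, both unremarkable for an enzyme.

You can report that AMPK retains about a quarter of its room-temperature activity on ice under these conditions. In practice, this means that a complete reaction mixture keeps working in the ice bucket, so time your reactions from the addition of the last component.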